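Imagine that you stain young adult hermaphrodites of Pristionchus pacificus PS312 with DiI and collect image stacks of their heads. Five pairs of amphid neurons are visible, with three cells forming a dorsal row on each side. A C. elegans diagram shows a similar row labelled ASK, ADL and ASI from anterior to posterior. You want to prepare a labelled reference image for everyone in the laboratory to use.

**1. Why is the resemblance not enough to name the cells?**

Dye shows which cells fill, and filling does not establish homology. Here the axon typical of ADL, bypassing the commissure and branching dorsally and ventrally, comes from the last cell in the row. The first has two cilia above a bulbous base, suggesting ADF. Copied names would probably land one cell too far forward.

**2. How can you anchor the row at the bench?**

Stain a separate batch with DiO, which fills just AM2 and AM8 (ASJ). When the one dorsal DiO cell per side corresponds to the last DiI cell, take it as AM2 and count toward the nose. When it does not, confirm that the stain works on C. elegans and follow the axons before labelling.

**3. What belongs on the reference image?**

Each cell needs its AM number, which stays valid even if a borrowed name changes. From anterior to posterior, write AM9 (probable ADF), AM4 (probable ASK) and AM2 (ADL).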